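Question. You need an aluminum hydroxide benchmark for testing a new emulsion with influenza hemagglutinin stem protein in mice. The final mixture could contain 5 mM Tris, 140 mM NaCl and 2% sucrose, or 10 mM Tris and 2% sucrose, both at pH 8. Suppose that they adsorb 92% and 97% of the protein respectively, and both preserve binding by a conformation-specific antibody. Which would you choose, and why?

Model answer. Unfolding on the adjuvant is the obvious concern, but the conformational epitope survives in both. That leaves adsorption, which records only an early step towards immunity. Early signs can look excellent while later requirements fail: long-unpassaged lung cells display a surfactant marker yet secrete poorly.

Here, 97% binding could conceal a weak vaccine and exaggerate the emulsion's advantage. With this antigen, low-salt alum immunizes mice poorly despite adsorbing well, although the evidence is limited and the mechanism unproven.

I would choose the first buffer for its near-physiological salt, since the second has an ionic strength of only about 5 mM. I would confirm the choice by serum IgG at 0.1, 1 and 10 µg of antigen, holding aluminum constant and including an antigen-only control.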